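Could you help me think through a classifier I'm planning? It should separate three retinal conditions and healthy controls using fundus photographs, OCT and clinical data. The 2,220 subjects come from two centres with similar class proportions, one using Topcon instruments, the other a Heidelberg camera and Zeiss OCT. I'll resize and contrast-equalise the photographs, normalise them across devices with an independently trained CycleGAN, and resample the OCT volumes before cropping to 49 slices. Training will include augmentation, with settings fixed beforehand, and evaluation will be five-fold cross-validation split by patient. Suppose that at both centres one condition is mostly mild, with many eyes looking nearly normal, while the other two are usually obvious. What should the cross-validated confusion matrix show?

If I imagine this matrix turning out misleading despite a clean patient split, my first suspect is the instruments. The network might recognise Topcon versus Heidelberg or Zeiss images even after normalisation. But that only helps classification if the device predicts the diagnosis, and both centres have similar class proportions and the same severity pattern. I would expect little distortion from it. Performance on unfamiliar equipment is a separate question that these folds don't answer.

Next I wonder about information lost before training, which every fold would share. Resizing or the CycleGAN could soften tiny lesions, and cropping could discard peripheral OCT changes. To alter the overall pattern, that would have to erase obvious disease, which seems unlikely. It would more plausibly make the mild cases somewhat harder, and comparing a few before and after processing would show this.

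Could the clinical data rescue those mild cases? A strong marker, such as HbA1c for diabetic disease, could shrink their errors considerably. Still, it would have to separate them from controls almost perfectly to remove the disadvantage of nearly normal images.

So I expect a strong diagonal for the two obvious conditions, with little confusion between them, and the lowest disease sensitivity for the mostly mild one. The largest off-diagonal entry should be that condition predicted as healthy, with some healthy subjects misassigned in the opposite direction, lowering the precision of both classes. I would normalise by row and expect much the same pattern at each centre.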